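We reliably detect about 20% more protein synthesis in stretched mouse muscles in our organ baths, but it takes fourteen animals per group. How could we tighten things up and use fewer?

The biggest gain is usually pairing, if you aren't already doing it. Stretch one muscle, hold the contralateral one at resting length in the same run, and analyze the log ratio within each mouse. Fourteen per group suggests a standard deviation near 18%. If the paired differences have a standard deviation of 12 to 15%, about six to eight mice in total would give you 80% power. Randomize legs and baths, and balance dissection order.

Next, find where the noise comes from. Split a few homogenates and process the portions independently. If they disagree by more than about 5%, work on the assay: wash pellets thoroughly, run duplicates, and normalize to protein in the dissolved pellet, since wet weight varies with tendon and water. With a tracer, use a flooding concentration, such as 0.5 to 1 mM phenylalanine, and correct for precursor labeling. If you use puromycin blots, keep pairs on one gel within the linear range, or consider switching to labeled phenylalanine, which is usually more precise.

If the replicates agree, look at the muscles and baths. Set starting length the same way every time, scale stretch to that length, and check passive force traces for slipping ties. Use one sex and a narrow age range, ideally with muscles around 10 mg or less to limit hypoxia. Remove food for a consistent three to four hours, dissect at the same time of day, equilibrate for 30 minutes, and match bath temperatures within half a degree. Decide exclusion rules for damage or slippage beforehand.

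You may also get a larger effect by labeling only during the last 30 to 60 minutes, since labeling from the start includes time before synthesis has risen. If you use Krebs, try a few pairs in high-glucose DMEM, since even buffer with glucose and amino acids can blunt the synthesis response to stretch, at least in EDL.

I'd try the revised protocol on about six pairs and size the next study conservatively from that variance. Make two or three additional pairs rest versus rest, which gives a rough noise floor and can expose a bad bath.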